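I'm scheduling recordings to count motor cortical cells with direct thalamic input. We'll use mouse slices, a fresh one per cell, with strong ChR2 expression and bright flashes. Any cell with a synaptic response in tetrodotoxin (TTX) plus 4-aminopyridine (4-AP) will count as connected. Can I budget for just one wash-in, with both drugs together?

Drug carryover would be the common concern, but fresh slices dispose of that.

Combining a blocker with its rescue does hide whether the rescue was needed. That matters in living mice, where direct responses to about 20 mW survive 1 mM topical TTX alone, and 4-AP needlessly exposes the animal to a convulsant. Since the reason is unknown, I can't promise that none of your brightly lit terminals would also release in TTX alone.

But your count would be identical. With spikes blocked, a response is direct whether it survived unaided or was restored, and you aren't asking which. In slices, 4-AP remains the normal way to reveal those inputs. Schedule one combined wash-in per cell and score as planned.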